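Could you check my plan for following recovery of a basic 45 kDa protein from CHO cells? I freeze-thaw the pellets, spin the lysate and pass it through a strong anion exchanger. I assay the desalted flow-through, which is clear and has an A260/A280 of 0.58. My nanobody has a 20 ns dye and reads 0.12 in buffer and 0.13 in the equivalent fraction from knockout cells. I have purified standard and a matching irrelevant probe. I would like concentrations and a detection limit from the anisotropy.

You can proceed with a normal calibration. The concern with freeze-thaw extracts is that DNA and RNA remain in the spun supernatant, where they may slow the unbound nanobody and shrink the useful range. If you were assaying the column load, I would have you digest it with a nuclease first. But you are assaying material that has passed through an anion exchanger, which captures nucleic acids, and a ratio of 0.58 is what essentially clean protein gives. There is no reason to add a digestion.

1. Process the knockout cells exactly like your samples, including the column and desalting. This gives you a blank with a similar buffer and protein background.
2. Read that fraction without probe. If it gives appreciable scatter or fluorescence, subtract the parallel and perpendicular intensities separately before calculating anisotropy.
3. Read the irrelevant probe in buffer and in the knockout fraction. A difference that survives optical correction may reflect nonspecific binding, so see whether it shrinks when you dilute the fraction.
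4. Spike purified standard into the knockout fraction over a range below probe saturation. Use the same total amount of fraction in every well, topping up diluted unknowns with knockout material.
5. Incubate standards and unknowns with probe for 10 minutes, then read them at the same temperature.
6. Subtract a parallel irrelevant-probe reading from each one. An offset as small as yours costs little range, so this correction is adequate.
7. Fit the linear region and interpolate your unknowns. Multiply by the dilution factor and fraction volume to obtain the amount recovered.
8. Measure replicate knockout blanks and calculate the detection limit as 3.3σ/slope, where σ is their standard deviation.

Quote that limit for the desalted flow-through, since the crude starting material would need its own preparation and calibration.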